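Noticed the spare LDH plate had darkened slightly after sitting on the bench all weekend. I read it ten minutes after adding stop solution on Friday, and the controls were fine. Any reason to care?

No, Friday's reading stands. You read it well within the usual one-hour window after stopping, and your controls were fine. Leftover tetrazolium slowly develops colour with light and time, and evaporation concentrates the wells, so slight darkening over a weekend is expected. Use Friday's numbers and discard the plate.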